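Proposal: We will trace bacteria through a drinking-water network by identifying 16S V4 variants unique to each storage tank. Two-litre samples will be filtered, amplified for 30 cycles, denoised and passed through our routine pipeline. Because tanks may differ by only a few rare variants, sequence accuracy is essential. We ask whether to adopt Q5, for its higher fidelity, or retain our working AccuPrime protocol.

Review: The argument treats accuracy as one quantity, although the specification covers only one way of being wrong. Where a process has two kinds of error, selecting against the first can leave you with more of the second. That is a poor trade if only the first is easily corrected afterwards.

Fidelity describes misincorporated bases, most of which your denoiser will remove. Chimeras, formed when incomplete products prime on related templates, often get past chimera callers. A survivor appearing in one tank would be read as that tank's signature, and you would overstate how distinct the tanks are.

Please retain AccuPrime for now. Higher fidelity does not mean fewer chimeras: in a simple mock community at 30 cycles, Q5 can halve base errors while raising chimeric reads from about 1% to about 8%, though your water samples may differ. The evidence is narrow and the reason unknown. If you still want to switch, first amplify a mock community and tank extracts with both enzymes, at 30 cycles and fewer. Count mock chimeras against the known sequences, and let that count, denoised errors and yield decide.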